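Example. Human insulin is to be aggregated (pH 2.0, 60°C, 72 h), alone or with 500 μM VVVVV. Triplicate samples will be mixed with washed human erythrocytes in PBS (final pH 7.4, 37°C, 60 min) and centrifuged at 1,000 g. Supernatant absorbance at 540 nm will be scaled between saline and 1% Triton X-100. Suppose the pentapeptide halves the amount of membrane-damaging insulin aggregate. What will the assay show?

Let's start in the acid incubation, where insulin forms aggregates and, by our assumption, the peptide halves the damaging fraction. We transfer that mixture into PBS, resuspending it so that settled material isn't left behind. The final pH is 7.4, so acid won't lyse the cells, and insulin fibrils should largely persist for the hour.

The pentavaline travels with it. Could it lyse cells and hide the protection? It would need to cause about as much lysis as the missing half of the aggregate. It is hydrophobic, but five residues are too few to span a bilayer, and it lacks the cationic, amphipathic structure of typical lytic peptides. It is also diluted on transfer. Its own β-sheet assemblies are conceivable, but substantial lysis is unlikely, and a peptide-only sample taken through the same heating would reveal it.

Next, damaged cells release haemoglobin, and we spin. Intact cells and large clumps go down, while free haemoglobin stays up. Some could stick to fibrils and be pelleted, but at a rough 1% haematocrit we have about 3 mg/mL available. With appreciable lysis and a modest aggregate dose, adsorption should only trim the signal. To erase the difference, the insulin-only sample would have to lose about half its released haemoglobin while the other lost none.

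Finally, we read at 540 nm. Small fibrils left in suspension can scatter light, but dilute protein should contribute little beside haemoglobin's strong absorbance, and a cell-free blank lets us subtract it.

So we expect less red supernatant and lower percentage haemolysis with VVVVV, still above saline. If the response is roughly proportional to dose, it will be about half the insulin-only value, although a threshold or near-complete lysis would shift that ratio.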